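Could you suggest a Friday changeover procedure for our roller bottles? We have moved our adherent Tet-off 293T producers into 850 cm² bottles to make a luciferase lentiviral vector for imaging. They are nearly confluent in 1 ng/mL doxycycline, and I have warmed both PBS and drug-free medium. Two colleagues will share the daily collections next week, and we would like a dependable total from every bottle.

Leave out the PBS. Empty each bottle gently, run your usual volume of warm drug-free medium onto the bottom, and resume rolling. Replace it on Saturday, discarding the spent medium, and harvest daily from Sunday. So little doxycycline is present that refeeding alone releases repression. Rinses probably weaken attachment, differently in each person's hands, and tend to leave you with smaller, less dependable totals. I am extrapolating from limited experience in other vessels, so check against a few rinsed bottles, counting shed cells and totaling titer × volume over the week.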